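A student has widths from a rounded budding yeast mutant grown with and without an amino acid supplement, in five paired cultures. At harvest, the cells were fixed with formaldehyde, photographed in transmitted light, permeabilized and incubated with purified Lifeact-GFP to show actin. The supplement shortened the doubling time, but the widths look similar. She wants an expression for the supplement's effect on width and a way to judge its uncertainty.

The Lifeact-GFP arrived after fixation. Write mean width as W = B − sT − rL + mTL, where B is baseline width, T is 1 with supplement, and L is 1 if cells grew with Lifeact; otherwise each is 0. Lifeact expressed during growth can partly correct shape by r and hide an amount m of the supplement's effect s. Untreated minus treated width therefore equals s − mL. Here L = 0, so ordinary subtraction estimates s. Average the five paired differences and report the 95% interval, mean ± 2.78 × SD/√5, using their standard deviation.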